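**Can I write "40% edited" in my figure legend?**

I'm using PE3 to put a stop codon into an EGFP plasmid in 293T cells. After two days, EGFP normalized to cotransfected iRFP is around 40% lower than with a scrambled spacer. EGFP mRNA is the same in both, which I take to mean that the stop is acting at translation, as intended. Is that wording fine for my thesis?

**Best answer**

For now, write "EGFP fell by about 40%; editing was not measured and is probably lower."

Bringing a nickase to a reporter can modestly cut protein output even when no stop is written. The reason is unknown, and it can happen with normal mRNA levels, so your qPCR cannot tell the two explanations apart. A scrambled spacer never takes the editor there, and iRFP only reliably accounts for delivery.

To claim an efficiency, run these side by side:

- Group N gets the editor and scrambled spacer.
- Group P gets the editor, pegRNA and second nicking guide.
- Group K gets both of those guides with Cas9 H840A lacking reverse transcriptase.

At 48 hours, split each sample between flow cytometry and amplicon deep sequencing. Your legend should give perfect edits as a percentage of all aligned reads, with indels stated separately.

Normalized fluorescence then gives background (1 − K/N) and approximate editing-associated loss (1 − P/K). The latter is unvalidated and assumes multiplying effects, equal background from both enzymes and completely dark edited copies. Compare it with sequencing across replicates, and quote sequencing if they differ.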